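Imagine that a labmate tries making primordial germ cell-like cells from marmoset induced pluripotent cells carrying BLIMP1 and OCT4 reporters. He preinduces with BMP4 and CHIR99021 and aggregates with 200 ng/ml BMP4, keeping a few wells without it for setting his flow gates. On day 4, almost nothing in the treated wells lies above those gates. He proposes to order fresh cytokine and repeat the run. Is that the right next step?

Repeating the same design would leave its main flaw in place. His gates assume that aggregates without BMP4 contain no germ cell-like cells. Yet those cells have already seen BMP4 and a WNT agonist, and in some cells so treated, further BMP4 suppresses induction. If that applies to his marmoset line, which only a test will show, he has defined his best population as negative.

He should first redraw the BLIMP1 gate on undifferentiated cells and the OCT4 gate on reporter-free cells. He should then score double positives in both sets of wells as experimental samples.

For the next run, he should distribute one preinduced batch across zero, intermediate and 200 ng/ml aggregate BMP4, with all other ingredients unchanged. On day 4 he should compare percentages, and also multiply each positive fraction by live cells per aggregate to compare yields.

Poor results throughout would send him back to preinduction and WNT inhibition. A win for added BMP4 means keeping that dose. If zero comes out ahead, he should confirm SOX17, TFAP2C and OCT4 staining, repeat the run and adopt BMP4-free aggregates.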